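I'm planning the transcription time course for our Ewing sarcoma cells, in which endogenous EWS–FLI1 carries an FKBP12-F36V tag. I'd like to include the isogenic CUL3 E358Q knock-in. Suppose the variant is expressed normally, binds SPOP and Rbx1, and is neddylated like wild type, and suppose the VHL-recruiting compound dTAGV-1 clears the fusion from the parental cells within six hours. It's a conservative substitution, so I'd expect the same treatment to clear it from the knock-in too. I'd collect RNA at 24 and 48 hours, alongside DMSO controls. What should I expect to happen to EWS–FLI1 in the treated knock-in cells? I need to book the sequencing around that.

The first thing I need to settle is which ligase does the work. dTAGV-1 bridges FKBP12-F36V to VHL, which operates with elongins B and C, CUL2 and Rbx1. CUL3 and SPOP form a separate ligase. They may influence the fusion's normal turnover, but the compound doesn't need them, so the conservative nature of the substitution matters less than its being in a different cullin.

Could the variant interfere indirectly? Cullins share Rbx1, the neddylation machinery and the COP9 signalosome, so a mutant that trapped one of these might weaken CUL2. But this one is expressed at normal levels, binds Rbx1 and is neddylated like wild type, which leaves me little reason to suspect sequestration.

Binding SPOP doesn't prove that the variant transfers ubiquitin properly, so the knock-in could start with somewhat more EWS–FLI1. Even then, a degrader acts catalytically, and the first harvest comes eighteen hours after the parental cells have cleared the protein. A modest excess should be gone by then. Any baseline shift in transcription is covered by comparing each line with its own DMSO controls. The edited clone could also have picked up an unrelated defect in VHL or the tag, but nothing described points that way.

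I therefore expect, with high confidence, that dTAGV-1 will clear EWS–FLI1 from the knock-in on roughly the parental schedule and keep it depleted at 24 and 48 hours under continued treatment. Activated targets such as NR0B1 should fall, and repressed ones such as LOX should rise. I'd book the sequencing as planned.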